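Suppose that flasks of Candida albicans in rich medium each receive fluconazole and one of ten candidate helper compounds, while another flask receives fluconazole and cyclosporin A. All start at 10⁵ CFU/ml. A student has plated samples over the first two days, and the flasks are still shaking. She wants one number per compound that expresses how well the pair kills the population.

Plate again at 72 h and use net kill, K = log₁₀ N(0) − log₁₀ N(72), where N is the viable count per ml of washed cells on drug-free agar.

To see why, imagine that most cells die at rate k, while a small fraction f survives and grows at net rate g. Each count adds the two groups:

N(t) = N(0)[(1 − f)exp(−kt) + f exp(gt)].

Early on, the first term dominates, so a fitted slope mainly measures k. Later that term vanishes, leaving K ≈ −log₁₀ f − 72g/2.303, with g expressed per hour. The rate k has dropped out. Two compounds with identical early slopes can thus end far apart, since ten doublings of the survivors erase three logs of killing. Dividing by the cyclosporin slope recovers neither f nor g, and cyclosporin cultures can themselves regrow by 72 h.

Plating 100 µl undiluted detects 10 CFU/ml, so K is measurable up to four, with three counting as fungicidal. Compounds below detection tie.

This model is only illustrative, as the regrowth is little studied and its cause is unknown. Check for it by comparing each final count with that flask's lowest, and continue sampling if the order is still changing.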